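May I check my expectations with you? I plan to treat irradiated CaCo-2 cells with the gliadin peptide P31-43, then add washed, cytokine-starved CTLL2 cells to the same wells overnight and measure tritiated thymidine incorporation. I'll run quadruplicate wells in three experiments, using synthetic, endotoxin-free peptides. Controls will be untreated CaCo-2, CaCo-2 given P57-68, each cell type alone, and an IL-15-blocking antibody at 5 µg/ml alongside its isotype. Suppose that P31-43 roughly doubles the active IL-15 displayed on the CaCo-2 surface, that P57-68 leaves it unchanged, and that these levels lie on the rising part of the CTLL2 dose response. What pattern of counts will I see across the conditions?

Since the peptide may remain in the wells, I ask whether it could drive CTLL2 directly. These mouse cells depend on cytokine signalling through the IL-2/IL-15 receptor, and a short, endotoxin-free gliadin peptide is unlikely to substitute. It would have to rival the IL-15 signal to mislead me, and a direct effect should survive IL-15 blockade, so my antibody arm would expose it.

Thymidine also labels CaCo-2 cells, and irradiation can leave some DNA synthesis. That should be a modest background beside responding CTLL2, and the CaCo-2-only wells measure it. Irradiation should leave surface presentation working and is shared across conditions. Washing and starvation remove carried-over IL-2, although some CTLL2 will die, lowering counts without changing the ranking. The antibody has no reason to inhibit them nonspecifically, which the isotype checks.

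I expect low counts from either cell type alone, intermediate and similar counts from untreated and P57-68 co-cultures, and clearly the highest counts with P31-43. The increase need not be exactly twofold, because it depends on background and the slope of the dose response. Anti-IL-15 should remove most or all of that increase and may bring counts below the untreated co-culture by blocking basal IL-15, while the isotype should leave them unchanged.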